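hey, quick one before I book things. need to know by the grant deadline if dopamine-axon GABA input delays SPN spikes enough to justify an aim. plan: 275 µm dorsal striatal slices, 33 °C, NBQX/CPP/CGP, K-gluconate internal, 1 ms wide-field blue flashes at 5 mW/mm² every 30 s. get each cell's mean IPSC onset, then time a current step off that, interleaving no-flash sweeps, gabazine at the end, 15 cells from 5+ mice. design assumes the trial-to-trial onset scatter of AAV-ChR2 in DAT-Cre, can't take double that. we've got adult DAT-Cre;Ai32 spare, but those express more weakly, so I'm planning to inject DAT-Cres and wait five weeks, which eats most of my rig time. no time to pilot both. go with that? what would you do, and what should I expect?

The five-week wait only pays off if weaker expression actually makes onset much less repeatable. Less ChR2 could bring axons to threshold later, but you measure each cell's mean onset and time the step from it, so a consistent delay costs you nothing. Only the scatter matters.

That scatter would grow if axons sat near threshold. However, a 1 ms wide-field flash at 5 mW/mm² should be a reasonably strong stimulus for thin axons, offering many places to initiate a spike. Each SPN also sums input from many release sites, which smooths their individual timing variation. Ai32 should label dopamine axons broadly and evenly, whereas viral expression depends on injection placement. Lower expression therefore need not mean doubled jitter, although I cannot establish that without recordings.

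Rundown is another concern, because this GABA release fatigues readily, but it affects both preparations, and your 30-second spacing and interleaved sweeps help. Dopamine released by the flash could alter excitability, but it acts more slowly, and gabazine tests whether the delay needs GABA-A receptors. With K-gluconate, the effect will depend on your imposed chloride gradient, which limits the interpretation equally in either mouse.

As rough estimates, I would expect onset a few milliseconds after the flash, with trial-to-trial scatter of a few tenths of a millisecond, similar to virus. Currents may be smaller and decline during recording. Any spike delay should be clearest near threshold and disappear in gabazine, but I cannot promise it will be large enough for an aim.

I would use the spare DAT-Cre;Ai32 mice now and keep the recording design. As my one precaution, calculate onset scatter from the timing sweeps you already collect in the first few cells, and inject only if it approaches your limit. That needs no separate pilot. I am moderately confident that the scatter will stay below double, and I think losing most of your rig time is the greater risk.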